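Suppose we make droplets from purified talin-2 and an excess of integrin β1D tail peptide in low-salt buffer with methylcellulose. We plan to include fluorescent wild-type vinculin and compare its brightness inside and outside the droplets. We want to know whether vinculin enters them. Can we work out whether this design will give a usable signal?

An enrichment signal needs two things: droplets, and vinculin that enters them. When vinculin alone must make talin-2 condense in crowded, low-salt solution, wild type fails at the first step, and both head–tail contacts need disrupting. Here, excess β1D peptide already supplies the droplets. Wild-type vinculin joins such droplets, although it slightly lowers their total volume, so both requirements are met. Enrichment then follows as the background-subtracted intensity inside divided by that outside, with a ratio above one indicating recruitment. Go ahead with wild type.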